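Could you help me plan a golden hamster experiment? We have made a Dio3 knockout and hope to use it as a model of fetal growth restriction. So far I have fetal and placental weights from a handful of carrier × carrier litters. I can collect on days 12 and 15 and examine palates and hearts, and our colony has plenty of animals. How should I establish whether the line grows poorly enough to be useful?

Most people would breed more carriers and compare nulls with their wild-type siblings. However, Dio3 controls thyroid hormone in the uterus and placenta, so the entire litter could be growth restricted. Siblings would look alike, and you might discard a useful model. The first three steps matter most.

1. For both collection days, run wild-type × wild-type matings at the same time as the carrier matings. Take breeders from the same colony and match their age and parity.

2. Record four groups: nulls, heterozygotes, wild-type siblings and wild types from wild-type parents. Never combine the last two. Dio3 is imprinted in mice, so describe your heterozygotes as having mixed parental origins.

3. Calculate null minus wild-type sibling for the fetal genotype effect. Calculate wild-type sibling minus wild type from wild-type parents for the shared effect. Their sum tells you how abnormal the nulls really are.

4. Choose litter numbers from the between-litter variance in your pilot, since each mother is one replicate when comparing crosses.

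5. Analyze the days separately, as an early deficit can reverse. Include cross, genotype, sex and litter size, and make litter a random effect.

6. Have palates and hearts scored blind in every group, and plot defects against weight. Openings in small fetuses may reflect delay, so see whether they are still present near term.

7. Compare your two wild-type baselines for each outcome. Agreement within a tight confidence interval means siblings suffice. If they disagree, review mating times and litter sizes, then publish both.

8. To trace a shared effect, add carrier × wild-type crosses in both directions, or transfer embryos. The original two crosses cannot distinguish mother, father and neighbors.

Support for this design comes from a single mouse background, and altered hormone exposure of wild-type siblings remains a hypothesis. Step 7 will tell you whether hamsters show a shared effect.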